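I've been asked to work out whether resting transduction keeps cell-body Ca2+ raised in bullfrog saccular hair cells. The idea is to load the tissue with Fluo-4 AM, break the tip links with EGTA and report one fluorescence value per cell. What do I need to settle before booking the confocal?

I need to decide which pixels count. In chick cochlear cells, tip-link breakage cuts lower-soma fluorescence by about half, yet the speckled zone under the cuticular plate looks unchanged. That last observation goes no further than example cells, and I can't assume any of it for a vestibular organ.

I'll begin with the lower half, excluding puncta, and test that choice. I'll load first so that uptake can't explain a drop, then image the same cells before and after EGTA, back in normal Ca2+, with nothing in the soma saturated. I'll measure upper, lower and whole soma, with a sham alongside.

Why would the top stay bright? Probably because dye caught in mitochondria and endocytic compartments doesn't report cytosolic Ca2+, so it adds a steady signal that dilutes the change. Saturation or locally sustained Ca2+ could give the same picture.

If neither half dims beyond the sham, I'll check loading and transduction. If both dim equally, I'll use the whole soma. If the lower half dims more, I'll measure there.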